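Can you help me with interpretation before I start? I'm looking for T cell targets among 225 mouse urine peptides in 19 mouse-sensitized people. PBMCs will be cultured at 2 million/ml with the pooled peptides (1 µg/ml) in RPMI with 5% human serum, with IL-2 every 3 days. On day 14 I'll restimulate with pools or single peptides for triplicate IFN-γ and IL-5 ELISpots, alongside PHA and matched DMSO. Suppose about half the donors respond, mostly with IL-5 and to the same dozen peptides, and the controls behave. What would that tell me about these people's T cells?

Peptide expansion followed by ELISpot depends on donors having memory T cells that recognise the peptides on their own HLA molecules and multiply in culture. Sensitized people are suitable material for this. Their allergen-specific cells are often too rare to measure directly, and mouse-derived peptides can be presented like other foreign sequences.

The main question is whether two weeks of culture could create the response. Naive cells can be primed in vitro, but that is inefficient in ordinary PBMC cultures given peptide and IL-2 without matured dendritic cells or polarising cytokines. To explain your result, priming would have to repeatedly select the same dozen peptides and push the cells towards IL-5. Expansion of existing type 2 memory cells is much more likely. Culture can shift the cytokine balance and favour faster-growing clones, though, so spot counts will not give the original frequencies in blood.

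Competition within a pool of 225 peptides could also hide weaker epitopes, as could poor coverage of a donor's HLA types. That matters for interpreting negatives, but it would not produce reproducible single-peptide responses above matched DMSO.

I would conclude that about half of these people have expandable, most likely CD4 memory T cells recognising mouse urine peptides, with a Th2-leaning response focused on a shared, immunodominant set. Those dozen peptides are good candidate T cell targets, although you should check for overlapping sequences before counting them as twelve distinct epitopes. The other donors may recognise peptides outside your panel or fall below detection. Claiming that the pattern is specific to sensitization would need non-sensitized comparators, and CD4 depletion would confirm the responding subset, but neither is needed to report the targets you have mapped.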